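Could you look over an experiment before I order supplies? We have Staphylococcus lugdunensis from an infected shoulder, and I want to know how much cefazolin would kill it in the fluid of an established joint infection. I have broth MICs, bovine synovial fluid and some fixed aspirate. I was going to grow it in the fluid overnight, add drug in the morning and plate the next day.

Choose the dosing time by aggregate size. Infected joints can hold microscopic aggregates or visible clumps, which may respond differently, and overnight growth leaves that choice to chance.

Inspect your whole aspirate for clumps, then stain with SYTO 9 and measure each aggregate's widest span by confocal microscopy. That sets your target.

Inoculate the fluid at 10^5 CFU/ml and shake at 37°C and 200 rpm. S. aureus reaches 5–30 µm in about 6 hours and clumps visibly by about 9. S. lugdunensis may stay smaller, but evidence is thin and labs disagree, so image a pilot in your final vessel before, at and after 6 hours.

At the target size, add an equal volume of double-strength cefazolin in synovial fluid. Count parallel wells then, and treated wells 24 hours later. Before each count, disperse with 5 minutes of bath sonication and 30 minutes of proteinase K (100 µg/ml, 37°C). Report the concentration that kills 99.9% of the load at dosing. If your isolate forms both sizes, test both before generalising.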